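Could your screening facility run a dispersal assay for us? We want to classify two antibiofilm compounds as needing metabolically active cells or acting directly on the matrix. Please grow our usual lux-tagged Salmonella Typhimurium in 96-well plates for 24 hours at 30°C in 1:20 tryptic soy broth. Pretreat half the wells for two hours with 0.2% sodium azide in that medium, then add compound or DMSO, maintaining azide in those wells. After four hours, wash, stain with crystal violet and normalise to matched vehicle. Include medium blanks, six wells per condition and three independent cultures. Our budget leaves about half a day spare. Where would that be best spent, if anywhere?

Matched vehicle wells account for any biomass lost to azide alone, blanks cover background staining, and three independent cultures with six wells each should reveal a substantial dispersal effect. More replication would add little. The classification depends most on whether the azide-treated cells are actually inactive.

Azide at 0.2% is about 30 mM, a substantial dose, but it mainly attacks respiratory energy production. Salmonella can ferment, and it has a cytochrome bd oxidase that is relatively insensitive to azide. Dilute broth offers little fuel, although pretreating in fresh medium replenishes it. The cells might therefore stop growing while retaining enough metabolism to respond to a compound. Dispersal that needs active cells would then persist under azide and be misread as direct action on the matrix. Crystal violet could not expose that mistake, because it only measures attached material.

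Your strain provides a convenient test, since light production from the full lux operon requires ATP and reducing power. Darkness would not prove that all metabolism had stopped, but persistent light would be good evidence that the block was inadequate.

Spend the half day measuring luminescence in a pilot plate of 24-hour biofilms, with and without azide, at two and six hours after addition. Those times bracket the compound exposure. If the untreated wells stay bright and the azide wells are near background at both readings, run the assay as planned, treating azide-resistant dispersal as support for matrix action. If appreciable light remains, replace the azide arm with biofilms inactivated by UV to background luminescence, with their own vehicle wells, before classifying either compound.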